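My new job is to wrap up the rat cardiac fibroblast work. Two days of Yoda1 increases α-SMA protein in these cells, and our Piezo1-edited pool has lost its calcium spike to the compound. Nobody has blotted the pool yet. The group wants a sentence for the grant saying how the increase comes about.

I can't write it from a brief calcium recording. Deleting Piezo1 often removes even multi-day Yoda1 effects, but long exposure may open other routes, and reports are mixed. I'll blot edited and scrambled cells together, with time-matched vehicles, in three independent experiments. For α-SMA, and separately for any early transcript, I'll divide the knockout's log fold change by the control's and report the uncertainty. Given a strong control response, zero means full dependence and one means none. Any remainder needs validated null clones before I call it off-target, since pools can hide functional cells.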